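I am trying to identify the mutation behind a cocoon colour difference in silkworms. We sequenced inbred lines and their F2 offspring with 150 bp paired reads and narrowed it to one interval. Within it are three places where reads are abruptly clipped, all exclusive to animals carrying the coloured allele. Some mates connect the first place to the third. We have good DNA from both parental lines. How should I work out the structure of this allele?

Such patterns arise when reads cross a real junction, but also when they come from DNA the reference does not contain. The aligner attaches those reads to a similar repeat elsewhere and trims off the remainder. An unaltered site then acquires a crisp, carrier-specific cluster, so connecting your three places could create a fictitious rearrangement.

Treat all three, and any further mate or supplementary positions, as candidates. Search their aligned and trimmed sequences against the genome for shared repeats and missing sequence.

Your main experiment is long-range PCR and long-read sequencing across each candidate in both homozygous parents. Anchor the primers in well-aligned flanks, and expect that a product could be many kilobases too long. Sites where the coloured parent matches the reference are probably unaltered.

Assemble the differing allele, correct it with short reads, and patch it into the reference so that carrier reads cross its junctions smoothly. Then realign everyone. Accept the structure as complete only if all three clusters are gone. Otherwise, recheck the assembly and look for another variant.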